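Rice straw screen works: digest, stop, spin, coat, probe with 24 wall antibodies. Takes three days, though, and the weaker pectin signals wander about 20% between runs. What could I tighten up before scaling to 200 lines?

I'd settle the stop step and standardise the plates. A 20% spread is fairly ordinary for weak signals, so expect modest gains.

1. If you stop by heating, compare that with chilling and spinning cold on six split digests and a no-enzyme control, keeping heat only where they agree. Especially with un-pretreated straw, brief heating can lower soluble arabinogalactan and rhamnogalacturonan-I signals, probably by precipitating protein-linked glycans. An alkaline stop strips esters, changing some epitopes.

2. Put a pooled reference digest, frozen in single-use aliquots, on every plate and normalise to it for each antibody. Include blanks and randomise the lines.

3. Titrate the coating dilution and weak antibodies once, aiming for absorbances of about 0.3 to 1.2. Then fix the development time and reserve single antibody lots.

4. Trim the panel to 8 to 12 antibodies by dropping those that track each other, saving all 24 for hits.

5. Digest evenly milled straw in deep-well blocks and freeze the supernatants. With overnight coating, each ELISA batch then takes one working day. Coat at 4 °C if the enzyme is still active.

Pilot this with about ten lines on three separate days, using duplicate digests. If the frozen reference wanders, work on the ELISA. If only fresh digests do, look at weighing, mixing and stopping. Should the pectins remain noisy, measure them in a separate oxalate or CDTA extract.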